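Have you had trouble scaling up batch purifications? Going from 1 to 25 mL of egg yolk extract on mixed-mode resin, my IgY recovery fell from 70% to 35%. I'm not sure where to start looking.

Poor mixing or too little resin is the usual trouble at larger scale. Run matched proportions of load, unbound, washes, eluate and boiled resin on a gel to see where the IgY went.

1. If it's unbound, check that the resin also went up 25-fold, and mix end over end for an hour in a 50 mL tube.
2. If it's still on the resin, scale up the elution volume too and check the eluate's pH, since retained wash buffer can shift it.
3. If the resin is greasy or clumped, suspect lipid. Freeze and thaw the diluted extract, spin at 10,000 g for 20 minutes and filter.

Next time, I'd bind in batch, then wash and elute in a gravity column. Run 1 mL of the same extract alongside, and if that drops too, blame the extract or resin.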